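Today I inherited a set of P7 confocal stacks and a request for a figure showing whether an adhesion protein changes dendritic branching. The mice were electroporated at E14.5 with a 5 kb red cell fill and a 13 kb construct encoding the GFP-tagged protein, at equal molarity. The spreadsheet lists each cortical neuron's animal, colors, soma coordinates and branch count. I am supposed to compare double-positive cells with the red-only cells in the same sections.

Before I count on those controls, I need to ask how they became red-only. Smaller plasmids apparently travel farther into the embryonic wall and reach older cells, which settle deeper. The 13 kb construct should favor later-born, superficial neurons, although dilution would suggest the reverse. Equal molarity does not prevent this. My groups could therefore differ in age and depth, and hence in branching, even if the protein does nothing.

I will first calculate every soma's distance from the pia. For each animal, I will subtract the double-positive mean from the red-only mean. A positive difference of a few tens of micrometers would fit biased delivery. I can then compare branching at overlapping depths within each animal, but I will call that provisional, since matching depth does not guarantee matching birthdate.

For a firm answer, I need a 13 kb fill paired with either the effector or an equally long, inert GFP control, all similarly supercoiled. The penetration account is only inferred, so I will also try that inert control with the original fill. An offset there would show that the adhesion protein is not needed to produce one.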